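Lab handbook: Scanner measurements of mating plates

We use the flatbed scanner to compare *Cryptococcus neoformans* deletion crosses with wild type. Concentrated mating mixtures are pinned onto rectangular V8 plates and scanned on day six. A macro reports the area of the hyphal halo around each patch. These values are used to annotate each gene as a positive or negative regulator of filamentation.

The scan captures only late edges. Losing a repressor can trigger filaments by about 8 hours yet leave a small halo, reversing your annotation.

1. Spread diluted, count-matched crosses on thin V8 slides, so interior cells lie apart.
2. Inspect microscopically at 8–9 hours, because edge advantages can fade.
3. Count interior filaments per microcolony then and at 18 and 44 hours. Earlier and more indicates a lost repressor, while later and fewer suggests a lost activator.
4. Check these calls against your scans, because the reversal is inconsistent between laboratories.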